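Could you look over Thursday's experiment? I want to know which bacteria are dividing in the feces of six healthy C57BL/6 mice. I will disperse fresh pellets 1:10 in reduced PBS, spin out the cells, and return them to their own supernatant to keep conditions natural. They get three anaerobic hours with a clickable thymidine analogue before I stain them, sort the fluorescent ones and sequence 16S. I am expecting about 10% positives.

Change the medium first, because diluted supernatant alone will probably give you essentially no labeled cells. It seems unable to support replication. Mix it 1:1 with reduced BHI broth containing hemin, which should label about as well as pure broth. Incubate anaerobically with 20 µM EdU for three hours at 37°C. The evidence for this ratio is narrow, so include a pure-broth tube. Replace your 10% guess with a measured fraction, subtracting a clicked no-EdU control. Report the result as replication potential in this medium, since it cannot establish replication in the gut.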